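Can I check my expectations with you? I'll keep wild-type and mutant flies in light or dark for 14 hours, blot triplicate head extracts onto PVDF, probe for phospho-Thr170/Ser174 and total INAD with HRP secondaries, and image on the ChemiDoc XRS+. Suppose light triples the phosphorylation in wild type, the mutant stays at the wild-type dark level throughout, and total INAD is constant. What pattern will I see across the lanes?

The phosphate first has to survive collection. It can be gained or lost while you handle the flies, so freeze them under their assigned lighting, using dim red light for the dark group, and extract straight into SDS buffer with phosphatase inhibitors. Any INAD then left in debris or in the gel should be lost about equally across groups, and your total INAD signal will track that.

On the membrane, I'm assuming your antibody is validated as phospho-specific. Appreciable binding to unphosphorylated INAD would raise every lane and shrink the ratio, but nothing you describe suggests that. Use duplicate blots or verify stripping, since both antibodies detect the same band.

Finally, HRP turns bound antibody into light, and excess protein, exhausted substrate or saturated pixels could flatten the response. Hiding a threefold rise would require even the dark bands to be near the ceiling. That range is comfortably within the XRS+ camera's capacity, and the software flags saturated pixels. Mild compression is more plausible, and a short dilution series of the wild-type light extract will reveal it.

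You should see one strong phospho-INAD band in the wild-type light lane, with weaker, similar bands in the wild-type dark, mutant dark and mutant light lanes. Total INAD will be even across all four. After background subtraction and normalisation to total INAD, expect about 1 : 3 : 1 : 1 for wild-type dark, wild-type light, mutant dark and mutant light.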